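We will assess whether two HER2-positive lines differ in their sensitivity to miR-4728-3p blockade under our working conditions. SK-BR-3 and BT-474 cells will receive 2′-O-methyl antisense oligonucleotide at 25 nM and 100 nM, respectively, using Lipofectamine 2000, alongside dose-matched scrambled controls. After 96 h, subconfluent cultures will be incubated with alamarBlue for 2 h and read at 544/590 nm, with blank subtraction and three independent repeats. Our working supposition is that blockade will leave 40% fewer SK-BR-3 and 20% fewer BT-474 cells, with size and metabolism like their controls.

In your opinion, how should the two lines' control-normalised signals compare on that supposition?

SK-BR-3 should read about 60% of its scrambled control and BT-474 about 80%, so SK-BR-3 shows roughly twice the loss of signal.

AlamarBlue measures resazurin reduction, so a change in metabolism per cell could masquerade as a change in cell number. Your supposition excludes that, because treated cells match their controls in size and metabolism. A 2 h incubation of subconfluent cultures should keep the blank-subtracted fluorescence approximately proportional to cell number. Normalising each line to its own dose-matched control also cancels baseline metabolic differences between the lines.

Under your working conditions, SK-BR-3 would be the more responsive line, despite receiving a quarter of the oligonucleotide concentration.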